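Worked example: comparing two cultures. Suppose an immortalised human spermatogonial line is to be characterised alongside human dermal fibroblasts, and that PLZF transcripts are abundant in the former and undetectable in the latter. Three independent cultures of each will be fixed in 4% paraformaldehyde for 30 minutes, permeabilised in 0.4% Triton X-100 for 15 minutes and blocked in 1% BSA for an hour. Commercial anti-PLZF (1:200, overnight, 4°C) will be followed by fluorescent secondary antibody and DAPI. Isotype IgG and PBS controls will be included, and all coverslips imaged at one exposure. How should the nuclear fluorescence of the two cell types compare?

The spermatogonial line should show clear nuclear fluorescence, often speckled, while fibroblast nuclei should remain close to the isotype and PBS backgrounds.

PLZF is a nuclear transcription factor associated with undifferentiated spermatogonia. Abundant transcript makes detectable protein likely, whereas cells without the transcript should have essentially none. The fixation and permeabilisation are suitable for nuclear antigens, and a common exposure makes the intensities comparable.

Could the antibody simply stick to fixed human cells and make the line look positive? The isotype control alone would not exclude that, since it is a different antibody. However, the fibroblasts are also fixed human cells and receive the same anti-PLZF, so general stickiness would brighten both cultures. To mimic the expected result, it would have to recognise an unrelated nuclear protein confined to the very cells that express PLZF, which is much less likely than real staining.

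Mean intensity within DAPI-defined nuclei should therefore be distinctly higher in the spermatogonial line in all three cultures.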